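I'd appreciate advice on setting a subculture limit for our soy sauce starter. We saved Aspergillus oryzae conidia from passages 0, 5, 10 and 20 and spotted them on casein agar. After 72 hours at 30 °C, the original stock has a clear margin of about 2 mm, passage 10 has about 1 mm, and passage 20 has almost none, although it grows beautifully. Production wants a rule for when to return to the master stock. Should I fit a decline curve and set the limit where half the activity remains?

Hold off on the curve until you know that secretion has declined. If later passages spread faster, they may be covering their digested agar, which would shrink the margin without any loss of protease. A 24-hour reading may not settle it, because there is so little enzyme by then.

Repeat the plates with a cold stage. This pins the colony edge in place while protease already in the agar goes on clearing beyond it.

1. Prepare conidia from all four passages under the same conditions. Place about 1,000 on each of several equally deep plates per passage.
2. Use a single nitrate-free base, and run skim milk alongside casein. A weak producer can clear milk yet leave casein unchanged. Compare passages within each medium.
3. Give them 3 days at 30 °C. Trace and photograph every colony.
4. Give them a further 7 days at 4 °C, bagged against moisture loss.
5. Treat the first run as a pilot. Photographs during that week should show growth staying within the tracings, clearing outside the master stock, and blanks remaining opaque. If colonies leave too little room, repeat with a shorter warm stage for all. If they keep growing in the cold, use liquid assays instead.
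6. On day 10, cover the casein plates with 0.4 M trichloroacetic acid to stop digestion and bring out the boundary. For both media, log colony diameter C, total clearing diameter H and (H − C)/2.

If late passages now match the master, overgrowth probably explained the trend. If their halos remain much narrower, a real loss is more plausible.

Half the width does not mean half the activity, however, and this procedure is untested for subtle declines. Use it to locate the passages of concern. Set the limit from supernatant activity at process pH and temperature, and check it in koji, where protease expression can differ.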